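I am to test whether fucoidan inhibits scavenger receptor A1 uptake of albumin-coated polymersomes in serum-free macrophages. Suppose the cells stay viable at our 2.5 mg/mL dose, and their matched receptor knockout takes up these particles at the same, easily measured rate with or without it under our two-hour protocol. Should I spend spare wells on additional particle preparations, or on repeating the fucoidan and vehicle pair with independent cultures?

Toxicity is the obvious worry at that dose, but the cells stay viable.

I would be crediting a blocker's whole effect to one target, which fails if it also moves another process feeding the signal. Fucoidan can do that: in serum-free RAW 264.7 cells it raises bare polymersome uptake, for unknown reasons, and so can disguise blockade.

For a separate route to distort my comparison, though, it has to respond to fucoidan. The knockout shows me those other routes, with my particles, dose and timing. Its uptake is large enough to reveal a change, and fucoidan leaves it alone. A fall therefore cannot be blamed on those routes, although enhancement acting through the receptor itself could still make a flat result inconclusive.

I'll put the wells into independent cultures. For each, I'll pair fucoidan with vehicle, subtract cell-only background and take the ratio of median fluorescence, reading a consistent fall as inhibition of receptor-dependent uptake.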